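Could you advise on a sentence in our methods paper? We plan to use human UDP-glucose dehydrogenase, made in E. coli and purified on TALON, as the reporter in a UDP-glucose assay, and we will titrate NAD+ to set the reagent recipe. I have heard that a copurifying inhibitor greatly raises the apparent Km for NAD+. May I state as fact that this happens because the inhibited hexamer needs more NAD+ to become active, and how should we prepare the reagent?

Present that mechanism as the likely explanation. You can state firmly that UDP-4-keto-xylose survives ordinary purification, causes a lag and competes with UDP-glucose, and that unstripped enzyme has a much higher apparent NAD+ Km, very roughly ten- to twentyfold.

For your reagent, wash the loaded column with glycerol-free 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, until the 260 nm peak passes, then elute and dialyze. This removes inhibitor and lag while preserving activity. Titrate NAD+ with that preparation, and write that the shift "likely reflects the additional NAD+ needed to activate the inhibited hexamer."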